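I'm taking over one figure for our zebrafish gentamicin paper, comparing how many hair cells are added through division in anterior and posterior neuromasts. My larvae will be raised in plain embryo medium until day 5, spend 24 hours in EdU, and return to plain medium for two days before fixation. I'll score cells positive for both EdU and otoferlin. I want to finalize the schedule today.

The paper's topic makes me think about label timing. When larvae have just spent 24 hours in gentamicin, EdU started afterward can miss the extra labeled hair cells that regeneration produces. My fish never encounter the drug, however. I'm measuring normal addition in undamaged neuromasts, and ordinary pulse-and-chase labeling suits that purpose.

I'll keep the day 5 pulse and the two-day chase, average the double-positive cells per neuromast for each region of each larva, and compare anterior with posterior within fish. The schedule can go on the calendar unchanged.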